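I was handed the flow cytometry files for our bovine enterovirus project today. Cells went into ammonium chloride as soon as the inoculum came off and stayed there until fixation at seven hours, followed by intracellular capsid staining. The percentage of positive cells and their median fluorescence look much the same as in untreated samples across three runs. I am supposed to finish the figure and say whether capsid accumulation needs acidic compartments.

Ordinarily I would overlay the histograms and answer no, but that assumes a drug present for seven hours has tested each of those hours. It may not have. Capsid production can look normal under constant exposure and collapse when the same dose arrives in mid-growth. The evidence comes from a single system, so I need to find out whether ours does this.

First I need an untreated, synchronized curve of RNA and titer to place the exponential phase. Then I will dose separate cultures after adsorption, shortly before that phase, in its middle, at its close and once growth levels off. Gaps near the rise should stay under an hour. Each culture gets a mock-treated partner, and all get fixed at seven hours.

I will plot log10(treated/control) of background-subtracted fluorescence by dosing time, with RNA and titer from parallel wells. My antibody also sees capsid made earlier, so I need samples taken at dosing too.

Only a flat plot with verified vesicle neutralization would let me answer no. Meanwhile, my legend will leave the requirement open.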